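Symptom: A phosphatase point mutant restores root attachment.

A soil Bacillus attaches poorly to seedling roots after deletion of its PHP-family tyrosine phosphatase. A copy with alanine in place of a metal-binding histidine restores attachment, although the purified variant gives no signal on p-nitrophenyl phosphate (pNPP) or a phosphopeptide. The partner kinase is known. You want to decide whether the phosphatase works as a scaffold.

The usual reading is that a dead enzyme rescued, but neither assay shows that it is dead on the kinase. A metal-site mutant can fail on small substrates yet dephosphorylate its partner, perhaps because protein contacts compensate for the damage.

To resolve this, test the native substrate.

1. Purify wild type, your variant, and an alanine mutant of the motif III catalytic arginine, which is the better candidate for complete inactivation.
2. Incubate 5 µg of each with 5 µg of autophosphorylated kinase in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Include no-enzyme and EDTA controls.
3. Immunoblot, and divide each phosphotyrosine-to-total-kinase ratio by the no-enzyme ratio. Accept only mutants that stay near one while wild type removes the signal.
4. Repeat the attachment test with an accepted mutant, checking abundance, folding, and cellular kinase phosphorylation.

Failure to rescue means that catalysis is probably required. Rescue with a hyperphosphorylated kinase supports a noncatalytic role. Your present result shows only that attachment does not need that histidine.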